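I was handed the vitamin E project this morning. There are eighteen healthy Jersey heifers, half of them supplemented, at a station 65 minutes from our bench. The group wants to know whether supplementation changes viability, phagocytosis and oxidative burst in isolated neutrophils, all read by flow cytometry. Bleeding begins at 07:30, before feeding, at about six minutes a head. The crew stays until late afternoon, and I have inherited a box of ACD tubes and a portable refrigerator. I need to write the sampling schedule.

Neutrophils begin dying within hours of collection, even in cold blood from healthy cattle. I can expect about 90% viability through three hours, around 80% at six, and a third or more apoptotic by twelve. ACD buys no more time than EDTA. If the tubes come home with the crew, many preparations will fail before I assay them.

My deadline for starting isolation is therefore 10:30, three hours after the first heifer. From 180 minutes I subtract 10 for packing, 65 for driving, 10 for handover and 20 as a margin, leaving 75. Eighteen heifers need 108 minutes, so I will do ten one morning and eight the next, with equal numbers from each treatment. Bleeding just before the crew leaves would lose our prefeeding sample, and the station has no centrifuge. A driver goes into the budget today.

I will alternate treatments through the chute and log each tube's bleeding and isolation times. Measured phagocytosis can be higher at three hours than in fresh blood, so balance matters even inside the window.

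For viability I need a granulocyte marker, annexin V and propidium iodide. I will remove only debris by scatter, since a tight gate could hide dying cells, and divide double-negative neutrophils by all neutrophils. Propidium iodide alone would count early apoptotic cells as alive.

I must also fix and report glucose in the medium. It boosts the burst and might conceal an impairment, so I will run both none and 7.2 mM if yields allow.

The limit rests on a handful of heifers, and what happens between three and six hours is uncertain. I will rehearse with paired tubes, one processed immediately and one at my longest delay, and count how many preparations reach 80%, since the mean could hide failures. Once the real data arrive, I will plot every outcome against delay.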